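When is an untreated sample already treated? I've been reading about truncated mitofusin-2, a protein that pairs up when given GTP. Purified in ordinary buffers, it keeps nucleotide from the bacteria that made it and arrives mostly paired, so added GTP seems to do little.

Likewise, a self-reactive T cell receptor may respond barely more to dendritic cells fed its target protein than to unfed ones, probably because they display pieces of their own copy. Both controls seem to contain what was supposedly withheld.

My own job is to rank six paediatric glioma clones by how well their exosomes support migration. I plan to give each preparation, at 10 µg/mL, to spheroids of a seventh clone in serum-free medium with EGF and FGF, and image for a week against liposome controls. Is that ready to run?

I too am adding something the sample can provide, which leaves less room for a response. My recipients' exosomes correspond to the retained nucleotide and the self protein, and the growth factors push the same way. Migration may well be saturated, so useful donors could all tie at zero.

The first run therefore needs suppression and add-back. I'll titrate the exosome biogenesis inhibitor GW4869 around 10–20 µM, confirming week-long viability and lower vesicle release per cell. Each preparation, and the liposomes, will then go onto both inhibited and DMSO-matched spheroids every 48 hours. I'll rank donors by how much migration they restore under inhibition.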